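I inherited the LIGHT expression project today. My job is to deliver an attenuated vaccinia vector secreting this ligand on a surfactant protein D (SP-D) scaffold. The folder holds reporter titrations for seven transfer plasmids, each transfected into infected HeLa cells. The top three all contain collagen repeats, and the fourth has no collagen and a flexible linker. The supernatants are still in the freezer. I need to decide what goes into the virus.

I must build number four alongside number one. Collagen-containing SP-D fusions can look best from plasmids yet be poorly made from the viral genome, even with the same cassette and cells, so my top three could all disappoint together. Repeating the transfections would not reveal that. The evidence comes from just one partner and strain, so I will check directly. I will infect with both verified, titred recombinants, match multiplicity and harvest time, and keep whichever virus's supernatant reproducibly reaches a fixed, unsaturated signal at the greater dilution.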